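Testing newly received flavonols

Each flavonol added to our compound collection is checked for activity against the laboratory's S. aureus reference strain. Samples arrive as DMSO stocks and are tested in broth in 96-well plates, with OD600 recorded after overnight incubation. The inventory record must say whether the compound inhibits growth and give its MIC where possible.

1. Prepare twofold dilutions spanning 8–512 µg/mL. Some flavonols lose their effect at just two to four times the MIC, whereas others need high doses or kill without regrowth.
2. Inspect every well and pursue inhibition wherever it occurs, because growth at the top cannot exclude activity lower down.
3. Log the lowest concentration that reproducibly stops growth, and any higher failures. Use "MIC > 512 µg/mL" only if all dilutions grow, since it implies that all failed.
4. Repeat any reversal in our strain, because findings differ between laboratories even for the same compound.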